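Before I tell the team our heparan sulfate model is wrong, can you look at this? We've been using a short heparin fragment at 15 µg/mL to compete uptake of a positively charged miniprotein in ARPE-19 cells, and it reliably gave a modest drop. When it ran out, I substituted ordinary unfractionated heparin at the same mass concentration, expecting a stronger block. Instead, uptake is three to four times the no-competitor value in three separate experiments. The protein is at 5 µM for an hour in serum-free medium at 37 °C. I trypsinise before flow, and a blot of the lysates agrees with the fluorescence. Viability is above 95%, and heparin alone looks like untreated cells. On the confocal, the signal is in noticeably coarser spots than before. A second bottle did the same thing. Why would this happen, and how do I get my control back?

Don't tell them it's wrong yet. Heparin can raise uptake when a cationic protein outnumbers the binding sites on its chains. Most likely, the long heparin is bridging your miniprotein into aggregates or droplets that settle onto the cells and get endocytosed. A short fragment mostly caps the protein, whereas a long chain can link many copies. Your 15 µg/mL is roughly 1 µM chains, or five proteins per chain, plausibly enough for complexes to grow. That fits the coarse spots and the second bottle. The increase is probably real uptake into endosomes, though some could be surface clumps that survive trypsin, which would count in both flow and the blot.

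Here's the order I'd work in.

1. Check the mixture without cells. Incubate protein with and without heparin in your medium for an hour at 37 °C, then look on the confocal or by DLS. Spin at 16,000 g for 10 minutes and measure supernatant fluorescence. Particles and signal loss only with heparin would confirm complexes, and dosing cells with that supernatant should remove much of the boost.
2. Titrate heparin upwards, using 0, 5, 15, 50, 150, 500 and 1,000 µg/mL. I'd expect a hump followed by inhibition, because excess heparin spreads the protein over separate chains. Run the whole series, since low doses can also inhibit and the ratio alone won't predict the direction. Put heparin in the medium first, add protein last, and choose a blocking dose that passes the spin test.
3. Lower the protein to 0.5 to 1 µM if your signal allows. This discourages aggregation and makes heparin excess easier to reach.
4. Check what's inside. Wash three times with 1 mg/mL heparin before trypsinising, and take a z-stack with a membrane marker on a parallel well.
5. Repeat 15 µg/mL at 4 °C, against protein alone at 4 °C. If the boost comes from endocytosis, it should vanish or turn into inhibition.

The surest way to recover your old control is to reorder the same fragment, and a higher dose may improve its modest block. For the model itself, use heparinase I and III pretreatment, confirming loss of surface heparan sulfate with 10E4 staining, or knock out EXT1. Those test whether the cells need heparan sulfate for uptake, which heparin competition alone can't establish.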